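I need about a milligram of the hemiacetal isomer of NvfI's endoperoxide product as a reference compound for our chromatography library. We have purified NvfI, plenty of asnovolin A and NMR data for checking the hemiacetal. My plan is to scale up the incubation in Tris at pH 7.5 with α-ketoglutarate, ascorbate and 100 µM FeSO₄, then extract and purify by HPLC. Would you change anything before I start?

Your target is the hemiacetal, which is exactly what NvfI delivers from asnovolin A with 100 µM FeSO₄. That supplement causes trouble when someone wants the natural endoperoxide or is assigning the enzyme's function, because the two compounds share a mass. For your purpose it is the right condition, and the product is stable enough to isolate. Omitting the iron would give you mainly endoperoxide. Keep the FeSO₄, scale up as planned, and check the purified fraction against your NMR data before adding it to the library.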